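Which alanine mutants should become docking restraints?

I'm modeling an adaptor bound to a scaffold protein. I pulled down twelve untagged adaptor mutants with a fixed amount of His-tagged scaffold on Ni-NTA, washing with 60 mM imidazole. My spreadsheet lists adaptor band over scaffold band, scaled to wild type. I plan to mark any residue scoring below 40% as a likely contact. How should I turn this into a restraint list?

Recheck the scores before applying your cutoff, because they could exclude real contacts. Stringent washing can remove His-tagged scaffold, and adaptor binding sometimes improves its retention. Your calculation multiplies each mutant's relative recovery by (scaffold recovered with wild type) / (scaffold recovered with mutant). If that factor were two, a mutant at 30% would score 60% and drop off your list.

It isn't known how common this is. Test it by running scaffold alone beside the mixtures in independent replicates, with identical resin volumes, washes and loading. Also run every adaptor without scaffold, and quantify each protein against its own standards on the same gel.

At matched doses, calculate:

Score = (mutant with scaffold − mutant alone) / (wild type with scaffold − wild type alone).

List recovered scaffold in a separate column. Dividing by it is justified only if it stays at the scaffold-only level apart from noise. Otherwise, choose restraints from the score above, noting which residues change category.

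Keep the restraints loose, since the scores are semiquantitative, and verify key mutants for folding and with a different capture method.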